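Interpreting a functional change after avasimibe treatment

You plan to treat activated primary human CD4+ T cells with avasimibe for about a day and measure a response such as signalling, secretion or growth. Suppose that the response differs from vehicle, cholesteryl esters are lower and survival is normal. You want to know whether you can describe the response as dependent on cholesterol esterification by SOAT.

Those checks leave a second explanation open. At a non-toxic dose in these cells, avasimibe also suppresses glucosylceramide synthase (GCS). Expect plasma membrane ceramide to increase and hexosylceramide to fall roughly as far as it would with the GCS inhibitor PDMP.

If SOAT knockout already reproduces the response and avasimibe has no further effect in the knockout, you can credit SOAT. Otherwise, use the following procedure.

1. Establish a matched SOAT control. Use pactimibe, which does not detectably suppress GCS in these cells, at a dose that preserves viability and equals avasimibe in ester depletion.

2. Choose a selective GCS control, either eliglustat or GCS knockout. Agreement with PDMP alone does not implicate GCS, because PDMP also lowers ceramide kinase activity and causes cholesterol to accumulate in lysosomes in some cell lines.

3. Measure your response with vehicle, avasimibe and both controls side by side. This is the decisive step, since lipid changes alone cannot show which pathway drives the response.

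4. Quantify esters and plasma membrane hexosylceramide and ceramide in each condition. Correct for membrane recovery by dividing the treated hexosylceramide/ceramide ratio by the matched vehicle ratio, and review the individual lipids too.

5. If ceramide rises without a hexosylceramide fall, test SOAT genetically and assay GCS, as galactosylceramide can conceal lost glucosylceramide. Incubate 40 µg of lysate protein for 30 minutes at 37 °C with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. Extract the lipids, resolve them by thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

6. Favour SOAT when only pactimibe reproduces the response, with sphingolipids unchanged. Favour GCS when only eliglustat or GCS knockout does. When both controls reproduce it, keep both pathways in your working model.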